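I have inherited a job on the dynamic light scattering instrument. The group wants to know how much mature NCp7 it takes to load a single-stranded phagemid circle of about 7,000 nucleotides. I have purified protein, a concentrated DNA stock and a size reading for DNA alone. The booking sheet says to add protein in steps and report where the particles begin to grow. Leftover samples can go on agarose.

The substrate is a long, floppy circle, so its starting size is mostly empty space. NCp7 bridges distant segments and draws them inward. Binding should therefore make the particles smaller, perhaps by something like a third, and growth would mark their later fusion. Following the booking sheet would give me the aggregation threshold.

I need the absolute concentration as well as the ratio. At three µM nucleotide per ng/µL, a 1 ng/µL sample contains 3 µM, and the tightest particles should form around 300–375 nM protein, or one per 8–10 nucleotides. I will prepare separate tubes from zero to 750 nM, closely spaced around that range.

My starting conditions will be pH 7.4, 100 mM NaCl and 1 mM magnesium, with each tube held at 37 °C for 30 minutes. Successive additions to one cuvette would confound dose with time, and waiting favours fusion. So do low salt, omitted magnesium and broken, linear circles.

The signal may be weak. I will try longer acquisitions on the DNA control first, because concentrating the samples could create aggregates. If I must use more DNA, I will recalculate the doses and find the thresholds again. I will report the size minimum and the subsequent rise separately.

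Matching aliquots will go on a 1% agarose gel, 25 cm long, in 0.5× TBE for 17–18 hours at 3 V/cm, followed by staining. After checking the control for linear DNA, I will look for shrunken samples to run ahead of free circles, and enlarged ones to trail or stay in the well. A slower discrete band would suggest coating, while an unchanged band needs the whole series for context. I cannot calculate migration distance from the scattering size.

My last check is to dilute protein and DNA together at a ratio that aggregates. That should favour both small particles and the fast band.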